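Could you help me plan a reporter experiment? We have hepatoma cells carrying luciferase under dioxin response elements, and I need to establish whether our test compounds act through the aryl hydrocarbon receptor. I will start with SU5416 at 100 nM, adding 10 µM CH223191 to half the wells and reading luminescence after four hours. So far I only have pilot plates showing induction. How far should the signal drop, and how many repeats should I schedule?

Plan for very little drop. In this type of assay, SU5416 plus CH223191 should give nearly as much light as SU5416 by itself. I would budget for 80 to 100% of the response remaining, purely as a working guess.

A concentration ratio of 100 to 1 leaves out two things. CH223191 blocks some ligands of the aryl hydrocarbon receptor (AHR) poorly, and SU5416 is potent enough that your dose may be saturating. Its activity nevertheless depends on AHR. Labs do not all agree on the resistance, and it is not established for long pretreatments, other cell types or animals, so verify it as you go.

Begin by mapping each compound's response over time and dose. Keep an early reading, because SU5416 induction can disappear within a day.

Next, hold the agonist constant and vary CH223191. Treat parallel wells with 1 nM TCDD to show that your antagonist can block a sensitive ligand.

Then reverse the design, varying the agonist from below its EC50 upward, with and without 10 µM CH223191. If only the low doses are suppressed, the higher ones are probably outcompeting the antagonist. If the curve hardly moves while TCDD is suppressed, suspect ligand selectivity. If neither compound is suppressed, fix the assay first.

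Express what remains as (combination − antagonist alone) / (agonist alone − vehicle), which means including both baseline groups. For 80% power at the 5% level, schedule roughly 16 × (SD / difference)² independent repeats per group. Detecting a drop equal to one SD therefore takes about 16. If you cannot manage that, report the confidence interval and avoid saying that there was no inhibition.

Finally, settle any weakly blocked compound genetically. Induction should vanish in cells lacking AHR and be present in wild-type or receptor-restored cells. Back this up with competitive binding or cells lacking ARNT, the receptor's partner. I would order those lines now.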